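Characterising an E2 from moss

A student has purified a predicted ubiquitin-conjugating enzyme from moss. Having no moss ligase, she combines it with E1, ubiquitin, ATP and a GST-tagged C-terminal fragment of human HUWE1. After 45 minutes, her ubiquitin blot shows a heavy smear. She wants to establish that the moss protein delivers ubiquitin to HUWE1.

Most people would first leave out the E2 and accept a clean lane as proof. However, truncated HUWE1 can give this same pattern with an E2 that cannot carry ubiquitin. The evidence is limited, so test your own preparation. Run a folded, unchargeable mutant, with alanine replacing the catalytic cysteine, at the wild type's concentration. Separately, incubate the E2 with only E1, ubiquitin and Mg-ATP, seeking a band 8.5 kDa higher that vanishes on reduction. Claim delivery only if the wild type charges and the mutant gives no smear.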